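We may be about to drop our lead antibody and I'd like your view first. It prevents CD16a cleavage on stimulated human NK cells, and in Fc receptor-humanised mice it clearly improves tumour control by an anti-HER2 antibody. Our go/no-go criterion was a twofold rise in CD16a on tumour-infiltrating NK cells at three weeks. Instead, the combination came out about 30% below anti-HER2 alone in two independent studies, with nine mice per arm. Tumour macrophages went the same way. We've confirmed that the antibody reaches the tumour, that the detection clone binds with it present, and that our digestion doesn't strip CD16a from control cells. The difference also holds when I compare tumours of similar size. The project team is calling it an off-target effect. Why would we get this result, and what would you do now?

I wouldn't drop it. Your criterion probably looks in the wrong tissue. CD16a on tumour NK cells and macrophages can fall under an effective shedding blocker, since it also reflects synthesis, internalisation and cell turnover. Blood NK cells are the better readout, because an opsonising antibody can lower their CD16a and a blocker can prevent that loss.

The cause of the tumour drop is unproven. I'd consider three explanations, in this order:

1. Uncleaved CD16a stays engaged with anti-HER2 and is internalised and degraded. Shedding normally helps release that contact, so blocking it could give both more signalling and less surface receptor. Macrophages also readily internalise engaged Fc receptors. Local cytokines such as TGF-β may contribute.

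2. Anti-HER2 complexes mask the epitope. Showing that your clone binds alongside the lead doesn't exclude competition from bound Fc, a known problem with 3G8.

3. Treatment changes which cells are present, for example by recruiting CD16a-low cells. Matching tumour size doesn't control for that.

First, run a four-arm mouse study, bleeding at about 24 and 72 hours and three weeks. Measure the percentage of blood NK cells positive for CD16a, gating without CD16. Not every partner antibody causes a loss, so confirm that anti-HER2 alone lowers it relative to isotype, then test for rescue. Also measure soluble CD16a with an assay checked for drug interference, receptor occupancy, resistance to ex vivo shedding and NK degranulation.

For mechanism, coculture NK cells and macrophages separately with HER2-positive targets, using neither antibody, each alone and both. At about 1, 4 and 24 hours, measure soluble, surface and total CD16a, including a clone insensitive to Fc occupancy. Recovery with that clone indicates masking. Less shedding with more intracellular receptor, or rescue of total signal by bafilomycin, indicates internalisation. Meanwhile, reanalyse your flow files for subsets and cells per milligram.

If your lead has an active Fc, include an Fc-silent version, because it could itself crosslink and downregulate CD16a. The best specificity test uses cells expressing non-cleavable S197P CD16a. If the mutant reproduces the drop and the lead adds nothing, the effect is on-target.

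Tell the team that the original criterion was missed, and agree on replacements beforehand: reduced cleavage on blood NK cells, with limits set from a pilot, and CD16a-dependent benefit. I'd reconsider the lead if cleavage continues despite good occupancy, or if the benefit persists without CD16a.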